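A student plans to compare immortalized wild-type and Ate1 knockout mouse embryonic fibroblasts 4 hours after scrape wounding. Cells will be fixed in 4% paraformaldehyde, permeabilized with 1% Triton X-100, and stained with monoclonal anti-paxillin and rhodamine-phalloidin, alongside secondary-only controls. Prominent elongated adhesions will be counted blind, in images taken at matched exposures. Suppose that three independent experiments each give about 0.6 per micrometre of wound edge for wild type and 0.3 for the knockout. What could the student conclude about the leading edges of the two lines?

If this result turned out to be wrong, where would I look? Secondary-only controls and matched exposures can't reveal whether the knockout simply contains less paxillin, leaving intact adhesions too dim to count. For that to halve the count, though, half of the large adhesions would have to fade below recognition. These structures concentrate paxillin well above the surrounding cytoplasm and are scored by shape as well as brightness, so a modest drop should leave them visible. Nothing here suggests severe depletion. I consider it unlikely, and the phalloidin channel offers a check, since actin bundles would still end at the apparently missing adhesions.

I also wonder whether 1% Triton could strip adhesions from one line. It follows paraformaldehyde crosslinking, however, so substantial selective extraction is improbable.

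I would conclude that, 4 hours after wounding, the knockout line has about half as many prominent, elongated, paxillin-positive adhesions per length of leading edge as the wild-type line. That fits impaired formation or maintenance of mature adhesions, although fixed images can't distinguish assembly from turnover, and the count says nothing about small nascent adhesions. Restoring Ate1 would be the way to attribute this difference between the lines to the gene itself.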